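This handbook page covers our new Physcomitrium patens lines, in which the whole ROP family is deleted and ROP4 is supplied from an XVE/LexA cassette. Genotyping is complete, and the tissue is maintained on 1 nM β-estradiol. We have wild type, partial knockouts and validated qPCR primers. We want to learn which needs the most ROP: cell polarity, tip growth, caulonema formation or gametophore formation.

1. Make protoplasts from induced tissue, because null tissue yields none, and regenerate them for two days.
2. Transfer to 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM estradiol, plus 1 µM. This spacing matters most. All four processes can return below 1 nM, some only twofold apart, so tenfold dilutions would merge them.
3. Verify that solvent-only colonies become null and wild type is unaffected, to exclude carryover and hormone effects.
4. Score cell shape, subapical cell length and caulonemata at five days. Gametophores develop later, so count them at four weeks on ammonium-free medium at unchanged doses.
5. Rank processes by the lowest dose restoring each, since qPCR may not separate visibly different cultures.
6. Examine the 1 µM plate before declaring saturation or failure, because some lines need that much. If it adds expression or rescue, titrate between 1 nM and 1 µM.
7. Divide transgene transcripts by summed wild-type ROP transcripts, because a plateau can fall short of the family total.
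8. Recentre with twofold steps if necessary, as these starting doses rest on one construct.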